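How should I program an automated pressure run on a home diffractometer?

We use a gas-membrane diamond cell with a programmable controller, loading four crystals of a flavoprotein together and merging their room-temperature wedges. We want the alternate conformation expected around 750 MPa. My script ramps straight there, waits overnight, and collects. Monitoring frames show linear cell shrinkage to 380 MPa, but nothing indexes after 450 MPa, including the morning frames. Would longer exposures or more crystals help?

Neither is likely to help, because the crystals have probably lost their order at a transition near 450 MPa. The suspected cause is a mixture of conformers produced when pressure rises faster than the lattice can switch as a whole. All the crystals in the chamber share that history, and your overnight dwell comes after the damage.

Reload with fresh crystals stabilized in the medium, and reorder the script:

1. Ramp to about 300 MPa, two-thirds of the failure point.
2. Dwell there for 12–16 hours. Disable any automatic abort triggered by weaker spots.
3. Read the actual sample pressure, since it can drift at constant membrane pressure.
4. Continue to 750 MPa, perhaps by 50 MPa every 5–10 minutes, although that rate is a guess.
5. Start the wedges once pressure and cell parameters hold still.

Support for this schedule is limited to one protein, so check each crystal's resolution and look for a break in its volume curve before merging. If it fails, reload and lengthen or move the dwell. It is unlikely to overcome unfolding or incompatible packing.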